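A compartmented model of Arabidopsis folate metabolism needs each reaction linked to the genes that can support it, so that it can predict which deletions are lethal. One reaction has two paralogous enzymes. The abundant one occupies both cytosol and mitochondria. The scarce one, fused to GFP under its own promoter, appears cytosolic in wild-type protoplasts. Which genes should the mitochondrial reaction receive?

A compartment's signal is roughly total fusion abundance times the fraction residing there, and it registers only above background. Weak expression makes the first factor small. An abundant paralog can also affect whether that pool registers, even with more sensitive imaging. Dark mitochondria therefore do not establish absence.

It follows that you should vary both background genotype and abundance before assigning genes. Image the native-promoter fusion in the paralog's knockout beside wild type at matched settings, then a strong-promoter fusion in wild type. If both changes reveal mitochondrial signal, provisionally assign both genes, leaving their wild-type shares unspecified.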